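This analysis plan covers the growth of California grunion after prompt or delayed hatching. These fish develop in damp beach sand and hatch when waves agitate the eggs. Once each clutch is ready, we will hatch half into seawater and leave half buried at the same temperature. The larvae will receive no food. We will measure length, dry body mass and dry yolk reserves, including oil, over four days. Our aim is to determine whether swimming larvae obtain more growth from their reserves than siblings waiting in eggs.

The standard analysis assigns all growth in unfed fish to their reserves, but it overlooks what hatched larvae can swallow from the water. Frog larvae in apparently clean water can fill their guts and void feces within two days, while siblings on land stay laden with yolk. That evidence is qualitative, comes from one species and does not show how much growth results. We will therefore check directly whether grunion ingest anything.

Each clutch will be sampled at division, and both treatments will then be sampled together at six hours, twelve hours and every twelve hours thereafter. The early collections guard against reserves disappearing quickly.

Gut inspection will govern which data enter the analysis. Every larva, and every embryo freed from its egg, will be photographed ventrally under a dissecting microscope and opened if the gut is obscured. Remaining yolk, foreign particles and feces will be three separate variables, with buried siblings providing the reference.

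Conclusions about the speed or efficiency of reserve use will be limited to collections preceding the first sign of ingestion. Should too few qualify, we will repeat with rinsed larvae, filtered seawater and frequent transfers to clean vessels, and score the guts afresh.

For each clutch and treatment, we will compute efficiency as (final dry tissue − initial dry tissue)/(initial dry reserves − final dry reserves), omitting gut contents throughout. Later fish will remain ineligible even with emptied guts, because assimilated food stays in their tissue. An ingested share f of the measured gain multiplies the estimate by 1/(1 − f), so a share of one third would overstate it by half.

We will then compare the timing of any size advantage with the first appearance of foreign particles. An advantage that comes first can be attributed to reserve use. If it comes only afterward, or guts cannot be scored, we will report greater growth in seawater and list reserve use and incidental feeding as candidate causes.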